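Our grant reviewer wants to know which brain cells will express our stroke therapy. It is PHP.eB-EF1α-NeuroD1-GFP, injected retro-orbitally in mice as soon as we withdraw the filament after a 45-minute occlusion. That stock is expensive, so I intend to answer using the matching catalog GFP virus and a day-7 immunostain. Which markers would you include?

Inject the NeuroD1 vector itself into stroked mice, using your therapeutic dose, route and timing, with stroked and healthy GFP-only comparators. Injury and cargo can both alter the endothelium this capsid crosses. At one week, vessels can account for roughly half of GFP-only labeling yet almost none with NeuroD1, so the catalog virus could give your reviewer the wrong answer. The evidence is limited, so measure your own proportions on days 3 and 7 and at endpoint, co-staining GFP with NeuroD1, CD31, NeuN, GFAP, Iba1 and Olig2.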